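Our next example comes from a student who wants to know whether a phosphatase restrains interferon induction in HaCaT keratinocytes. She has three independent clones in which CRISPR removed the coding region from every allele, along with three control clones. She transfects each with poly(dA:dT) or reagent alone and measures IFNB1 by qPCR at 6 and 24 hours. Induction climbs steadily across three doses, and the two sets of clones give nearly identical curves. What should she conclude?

A hasty report would say that this phosphatase has no role in DNA sensing, which claims more than one cell type and one stimulus can show. But can she trust the narrower negative result?

Recall when matching curves can mislead. With an shRNA, stimulation may bring the silenced transcript back within a day, so the lines have become alike by harvest. There you would measure the target in the stimulated samples before interpreting anything. Her clones, however, have lost the coding region from every allele. No stimulus can restore the product, and she has no recovery to look for.

So she proceeds as usual. She subtracts the reference Cq from the IFNB1 Cq, tests the genotype-by-stimulus interaction on those values with clones as the biological replicates, and reports the effect with its confidence interval. The rising dose curve argues against a ceiling hiding a difference. Her conclusion is that losing the phosphatase does not detectably increase IFNB1 induction by poly(dA:dT) in these cells under these conditions.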